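Absorbent sampling is meant to collect the proteins in a fish's skin mucus without injuring the animal. Some proteins, however, are poorly recovered. Cotton lowers the readings for both antibody and the immune protein C5, probably by binding them.

Bead assays for inhibitors of protein binding have a related weakness. Compounds known as molecular tweezers can adsorb to the beads, and their activity is then missed. In each case an apparently inert material seems to keep part of the solution for itself.

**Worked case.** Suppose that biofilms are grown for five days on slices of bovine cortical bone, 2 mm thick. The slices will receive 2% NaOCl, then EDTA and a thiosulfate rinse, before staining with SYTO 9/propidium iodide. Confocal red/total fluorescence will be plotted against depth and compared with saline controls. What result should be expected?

Bone, like cotton or beads, offers extensive surface, here to dyes. Because the solid is what is imaged, retained material raises the reading instead of lowering it. Red held by the matrix would make disinfection seem stronger and deeper than it is.

In root dentin, limited evidence indicates that NaOCl, especially with EDTA, can produce red staining without bacteria, fading inward like a killing gradient. Degraded, porous matrix probably retains dye. Bone is also mineralised collagen, so an inflated red gradient is a reasonable suspicion, though it is not established.

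To settle it, prepare all slices without NaOCl and put sterile ones through the complete treatment. Saline controls lack the erosion, and thiosulfate cannot undo it. Image at identical settings and depths. If sterile bone shows red that cannot be distinguished from cells at high magnification, measure killing by culture.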